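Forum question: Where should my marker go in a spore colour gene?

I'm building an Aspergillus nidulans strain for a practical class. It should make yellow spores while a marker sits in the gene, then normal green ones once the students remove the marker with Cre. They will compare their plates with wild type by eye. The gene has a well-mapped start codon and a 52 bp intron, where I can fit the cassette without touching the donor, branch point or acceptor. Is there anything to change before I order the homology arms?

Best answer: Move the insertion to about 7 bp upstream of the start codon, deleting nothing. The cassette can switch the gene off from either position, but Cre leaves a 34 bp loxP behind. In such a short intron, that scar can substantially weaken function despite intact splice signals, so your students could mistake pale excisants for failures. Just upstream, it can be nearly harmless, provided it adds no start codon. Evidence is thin and labs' results are mixed, so first compare colour onset and intensity in several PCR-confirmed excisants and wild type.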